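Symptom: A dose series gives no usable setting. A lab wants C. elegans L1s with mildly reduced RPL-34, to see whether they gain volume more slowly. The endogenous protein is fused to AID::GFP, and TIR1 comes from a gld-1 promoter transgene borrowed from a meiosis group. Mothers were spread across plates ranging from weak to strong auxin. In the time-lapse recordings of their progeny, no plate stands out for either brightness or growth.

How much tagged protein a hatchling contains depends on which promoter drives TIR1, and two germline promoters can give quite different outcomes. For RPS-26, gld-1p can be ineffective at 1 mM auxin, whereas sun-1p works at a quarter of that. A flat dose response therefore calls for a new driver, and a longer series is likely to waste time. The explanation is uncertain: gld-1p acts mostly in the distal gonad, so later synthesis may refill oocytes, but its strength or timing could also be responsible.

Proceed in this order.

1. Build a line homozygous for your tagged allele and sun-1p::TIR1, whose activity extends from the germline into early embryos.
2. Let the animals reach L4 on ordinary plates. Split them between 250 µM IAA and no auxin for 24 hours at 25°C. Wild type is a poor control because ribosomal tags reduce size a little.
3. Give each 1.5- to 2-fold embryo its own chamber, with excess food and no auxin. Record a frame every 10 minutes, aiming for about a hundred larvae per group over three sessions.
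4. Compute (fluorescence − background)/area in the hatching frame. Treated larvae should reach 85-90% of the control mean, a difference easily missed by eye. Fine-tune the concentration only at this stage.
5. Convert straightened outlines to volumes, treating the body as rotationally symmetric, and smooth with a three-point running median.
6. Obtain d(ln V)/dt by robust regression across hours 2.5-6 after hatching. Expect slower growth here, with little difference in rate left by the end of L1.
7. Plot each larva's rate against its early fluorescence. Look for a loose positive relationship, and for both measures to return to normal together.

The driver advice rests on RPS-26 alone, so treat step 4 as its test for RPL-34. Attribute any slowing to a lower level at hatching, since sun-1p may act on both maternal loading and the embryo's own stock.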